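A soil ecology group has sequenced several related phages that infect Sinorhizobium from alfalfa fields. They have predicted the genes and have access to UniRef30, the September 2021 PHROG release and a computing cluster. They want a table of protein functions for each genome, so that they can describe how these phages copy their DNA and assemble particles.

A family database is made by clustering similar proteins and then naming each cluster, often from annotations of a few members. A transferred function is therefore correct only if both the membership and the name are correct. The procedure follows from testing each.

1. Membership is a question of similarity. Build HHblits profiles against UniRef30 and compare them with PHROG, requiring probability of at least 80% and an E-value of at most 1e-4.
2. Those scores never test the name, and a bad name repeats in every relative. However, it may assign a job that another gene already holds. Scan each genome for duplicated single roles. Between two small terminases, favor the one adjoining the large subunit.
3. Structure is conserved longer than sequence and offers another route to function. Compare every profile with pdb70, since searching only unknowns would skip all misnamed proteins. Consider probability above 80% and E-value below 1e-3, and check coverage, because one shared domain cannot define a whole protein.
4. Phage genes in a pathway often lie together, so ask which candidate function suits the neighbors. Genomes are also mosaic, so odd position alone cannot overturn a name.
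5. When structure and context agree on an alternative, adopt it regardless of the family score, recording the original label, release and evidence. Retain labels that fit both. Where the evidence conflicts or is uninformative, report uncertainty.
6. A sound correction should leave a workable genome. Confirm that another gene supplies any essential role removed, and that the arrangement recurs in relatives.

This reasoning turns phrog_800 from "terminase small subunit" into a putative deoxynucleoside kinase. In Kuttervirus, the usual terminase pair lies far away, the neighbors handle nucleotides, and the structural matches are kinases. That correction is computational and does not reveal how often labels fail. Later releases may differ, so check the version you use.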